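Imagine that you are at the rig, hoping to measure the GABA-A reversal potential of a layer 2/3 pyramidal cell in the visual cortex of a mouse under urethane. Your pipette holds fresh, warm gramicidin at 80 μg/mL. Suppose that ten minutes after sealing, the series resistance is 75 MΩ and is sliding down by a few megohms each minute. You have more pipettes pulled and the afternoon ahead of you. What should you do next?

You should wait, just as you would for any perforated patch whose access is still improving.

Remember when it is that waiting becomes a poor bet. With this mix, in these neurons in a living mouse, the patches that succeed get to about 50 MΩ inside ten minutes. If yours were still above 100 MΩ at that point, you would take a new pipette, because experience suggests that another half hour would be wasted, although that hasn't been proved.

Now look at our number. Seventy-five is already below 100, so this cell has made it in time. The ten minutes are a deadline for getting under that value, and settling can take longer. Pulling out would throw away a promising cell, while recording immediately would mean measuring through a changing resistance.

So keep the test pulse running. When you measure the reversal potential, expect something near −80 mV, and treat a sudden, lasting jump toward zero as rupture. Stay with this cell, let the resistance level off, and then begin your protocol.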